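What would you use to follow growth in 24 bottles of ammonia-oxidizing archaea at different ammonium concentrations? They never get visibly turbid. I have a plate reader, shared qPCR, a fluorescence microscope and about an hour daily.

I'd follow nitrite with the Griess assay in your plate reader. It tracks growth well while the cultures are exponential, needs very little sample, and 24 bottles will fit into your hour.

Take 100 to 200 µL aseptically from each bottle at inoculation and then daily, or every two days for slow strains. Dilute into the range of a 0 to 100 µM nitrite standard curve, mix 100 µL with 100 µL of Griess reagent (or follow your kit), wait 10 to 20 minutes and read at 540 nm. Duplicate wells, standards and medium blanks all fit on one plate. Make standards in matching diluted medium, and use a multichannel to prepare tenfold and hundredfold dilutions once nitrite builds up.

Plot the natural log of nitrite against time and fit the straight section for each bottle, using at least four or five points. The slope estimates the specific growth rate. Use a small, actively growing inoculum, around 1 to 2%, and fit only once nitrite is well above the carryover. Low-ammonium bottles run out early, so they may need sampling twice daily. Check pH in the highest treatments, since acidification can look like ammonium inhibition.

If your strain depends on pyruvate, as pure Nitrososphaera viennensis does, give every bottle at least half the molar concentration of your highest ammonium treatment, so 5 mM for 10 mM. Pyruvate is used up scavenging the peroxide made during ammonia oxidation, so the richest bottles can otherwise stop growing while nitrite keeps rising. The exact minimum is uncertain, so check final cell numbers in those bottles.

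Because oxidation can continue without much growth, I'd also save 1 to 2 mL at the start, in mid-exponential phase and at the end. Collect the cells on 0.2 µm filters, freeze them, and run archaeal amoA qPCR in one batch. That's the better check for enrichments or clumping strains. For a pure, well-dispersed culture, SYBR Green or DAPI counts on fixed samples give cell yield more directly, but are too slow for every day. If nitrite oxidizers are present, follow nitrite plus nitrate, or ammonium loss, instead.

Eight concentrations in triplicate would suit 24 bottles, with an extra uninoculated control. Don't be surprised by similar rates across the lower concentrations, since many AOA saturate at low micromolar ammonium and will differ mainly in final yield.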